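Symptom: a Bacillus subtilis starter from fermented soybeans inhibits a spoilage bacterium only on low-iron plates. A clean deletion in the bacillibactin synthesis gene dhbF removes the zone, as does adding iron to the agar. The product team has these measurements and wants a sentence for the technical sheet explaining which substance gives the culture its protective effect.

Writing "bacillibactin starves the spoiler of iron" now could credit the siderophore with another metabolite's work. Anything that depends on its biosynthetic machinery or signalling could be lost in the mutant. Iron represses that pathway as well, so it adds no independent identification. Siderophores often are responsible, and the frequency of exceptions is unknown, so test this starter directly.

First, quantify the bacillibactin produced and obtain a preparation that is pure by HPLC. Assay a range around that level against the same spoiler on the original agar. Run iron-saturated bacillibactin and solvent beside it. Weak activity leaves a strong zone unexplained.

Second, measure bacillibactin and inhibition in extracts from different low-iron media and any other inactive mutants, keeping the assay agar constant. Ample siderophore in an inactive sample indicates that it does not suffice.

If the two diverge, assay fractions from parent and mutant, and delete other candidate pathways, such as lipopeptide synthesis.

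Credit bacillibactin only when it works at realistic concentrations and the activity purifies with it. Until then, the sheet should say that an unidentified inhibitory activity requires dhbF and low iron.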